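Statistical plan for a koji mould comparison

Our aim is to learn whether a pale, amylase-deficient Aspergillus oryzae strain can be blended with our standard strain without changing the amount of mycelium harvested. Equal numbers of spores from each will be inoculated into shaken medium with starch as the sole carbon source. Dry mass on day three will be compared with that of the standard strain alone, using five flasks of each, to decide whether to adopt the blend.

A single harvest cannot separate slower growth from a smaller final crop, so the primary outcome will be plateau dry mass. Strains lacking a secreted digestive enzyme are known to depress fixed-endpoint yield in Bacillus subtilis on albumin. That is something to test for in koji, since findings vary between laboratories and some fungal mixtures recover late or even outperform pure producers.

We will first verify that the pale strain cannot grow appreciably on starch alone. Its share will be calculated as pale spores divided by total spores. With the standard strain's spore number held constant, we will prepare shares of 0, 20, 50 and 80% at our usual starch concentration and a much lower one. Replicate flasks will be harvested on successive days until mass stops rising, and inactive cultures retained well beyond the pure strain's plateau. Poor growth in matching glucose controls will prompt a search for antagonism or preparation faults.

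These curves will reveal any penalty without identifying its cause. We will adopt the blend if it keeps pace, harvest later if it catches up, and increase the standard strain's share if it remains behind.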